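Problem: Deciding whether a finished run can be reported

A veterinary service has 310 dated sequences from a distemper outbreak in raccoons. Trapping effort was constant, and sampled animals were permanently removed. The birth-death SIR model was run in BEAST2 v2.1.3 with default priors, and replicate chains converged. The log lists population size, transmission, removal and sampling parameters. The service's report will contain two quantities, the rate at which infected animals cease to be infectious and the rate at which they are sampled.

The report contains only removal and sampling rates, and BEAST2 estimates these well. The ordinary analysis is appropriate.

Trouble with this version and its default priors arises when the answer depends on total population size N or per-pair transmission rate β. Early growth constrains their product, allowing one to compensate for the other. N can come out around five times too high and β around ten times too low, even in converged runs. Those estimates call for a cross-check by approximate Bayesian computation with a tree-shape kernel. Neither is being reported here, and that method is less accurate for the two rates you need.

Finish the analysis as usual.

1. Confirm that tip dates match the trapping records, and note their time unit, because the rates inherit it.
2. Inspect each chain's trace and discard the burn-in. Check that the replicates settle on the same values.
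3. Combine the retained samples. Look for effective sample sizes above about 200, and extend the runs if they fall short.
4. Compare the posteriors with their priors to see how much the sequences contributed.
5. Check the parameterization. If the log gives a total rate of becoming uninfectious, δ, and a sampling proportion, s, calculate the sampling rate as sδ for every posterior draw. Removal without sampling is (1 − s)δ.
6. Report medians and 95% credible intervals, stating whether removal includes sampling. Give the software version and priors.
7. State the assumptions of homogeneous mixing, constant sampling, no transmission after sampling, and branching times that match transmission times.

Evidence on this model's accuracy is limited and varies among labs, so check that your settings recover known rates from a few simulated alignments like yours. Then submit the BEAST2 estimates without adjustment.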